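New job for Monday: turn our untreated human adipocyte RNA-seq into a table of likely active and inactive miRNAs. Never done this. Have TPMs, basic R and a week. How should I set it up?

I'd test whether each miRNA family's predicted targets are expressed below comparable genes. Keep protein-coding genes with TPM above 1, then take each conserved family's 200 or so strongest TargetScan targets by cumulative weighted context++ score, skipping families with fewer than 50.

For each sample, regress log TPM on log 3' UTR length and GC content, since both bias scores. Compare target and non-target residuals using wilcox.test with alternative = "less", then apply Benjamini-Hochberg correction. Don't use the opposite tail for your inactive list. Within one profile, families with raised targets tend to be about as abundant as those with unshifted targets, so that call needs miRNA counts.

Signals in untreated cells are weak, so cross-check against public adipocyte miRNA counts from FANTOM5 or microRNAome, where let-7 should be abundant. Tabulate effect size, FDR and abundance. Call expressed families with FDR below 0.05 across replicates "likely active", absent ones without a downward shift "likely inactive", and the rest "uncertain". If nothing passes, rank by abundance and say so.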